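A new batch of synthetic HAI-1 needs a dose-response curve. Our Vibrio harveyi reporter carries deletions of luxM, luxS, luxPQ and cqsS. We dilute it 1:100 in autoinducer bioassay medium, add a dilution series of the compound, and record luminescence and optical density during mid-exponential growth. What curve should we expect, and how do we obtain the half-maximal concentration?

Light rises as receptors stop phosphorylating their shared relay. In cells with all three receptors, early HAI-1 alone can give very little light because the empty AI-2 and CAI-1 receptors keep supplying phosphate. This reporter lacks both of them. LuxN controls the input, so expect substantial induction and fit an ordinary saturating curve.

Total light depends on cell number, so first calculate R as blank-corrected light divided by optical density. Raising the HAI-1 concentration, c, occupies more LuxN and allows more LuxR to accumulate until the response saturates. Describe that rise from baseline to plateau as:

R(c) = R₀ + (Rmax − R₀) × cⁿ / (EC50ⁿ + cⁿ).

Here R₀ is the vehicle response, Rmax is the plateau and n is an empirical slope. Setting c equal to EC50 gives half the total rise, which is the concentration you want. Fit all four parameters to replicate wells.

Responses to HAI-1 differ among laboratories, so check that your series reaches both plateaus, and run a trusted batch alongside it.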